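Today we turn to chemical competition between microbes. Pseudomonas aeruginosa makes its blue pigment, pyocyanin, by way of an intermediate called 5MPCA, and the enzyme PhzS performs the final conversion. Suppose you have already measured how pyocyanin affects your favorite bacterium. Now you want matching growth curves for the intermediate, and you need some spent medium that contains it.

Most people would reach for a Pseudomonas phzS mutant. Yet its overnight broth can contain next to no 5MPCA, leaving you testing other secretions. Instead, have E. coli K-12 express phzA-G, phzM and a phzS frameshifted late, at nucleotide 998. Grow it overnight at 30 °C, preserving yield with plasmid selection if your target allows. Filter, then increase activity by adding dithiothreitol to 5 mM just before the assay, treating controls alike. Not every laboratory sees the same thing, so confirm the compound by mass spectrometry before trusting any curve.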